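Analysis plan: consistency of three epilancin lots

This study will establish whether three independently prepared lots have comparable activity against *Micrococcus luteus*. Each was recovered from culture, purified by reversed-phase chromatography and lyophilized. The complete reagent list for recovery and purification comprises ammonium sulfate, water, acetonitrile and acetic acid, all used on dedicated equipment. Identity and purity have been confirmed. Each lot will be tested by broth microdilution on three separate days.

Epilancins that have contacted trifluoroacetic acid retain trifluoroacetate, which can mask potency and calls for three or more lyophilizations from 2 mM HCl. The reagent list shows that these lots never encountered that acid, so no counterion exchange is scheduled.

We will reconstitute each lot directly in sterile water, measure its peptide concentration and test a twofold series alongside growth and sterility controls. We will report the median MIC and range for each lot, treating an isolated difference of one dilution as normal variation.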